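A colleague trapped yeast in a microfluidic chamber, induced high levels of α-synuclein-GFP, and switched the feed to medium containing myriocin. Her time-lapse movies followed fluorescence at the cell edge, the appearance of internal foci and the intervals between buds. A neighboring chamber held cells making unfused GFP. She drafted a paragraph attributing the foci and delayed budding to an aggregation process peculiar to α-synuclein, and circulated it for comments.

Her reference protein never goes to the cell edge, so the two chambers differ in protein destination as well as identity. Sphingolipid depletion leaves unfused GFP diffuse, yet can put membrane-anchored GFP into foci in most cells and make it harmful. Her movies could therefore look the same without any special contribution from α-synuclein.

I recommend adding a chamber of cells whose GFP terminates in Ste18's last nine residues, allowing it to be lipidated. She should match the vector, promoter and abundance, and establish that untreated cells show plasma membrane fluorescence and bud normally. Every strain then needs both a solvent run and a myriocin run, at a dose the unfused GFP cells tolerate.

She should compare the share of cells with foci and, separately, each strain's treated division rate divided by its untreated rate. Plentiful foci can accompany very little toxicity. Whatever the anchored strain reproduces should be described as general to membrane-targeted proteins, although resemblance does not prove an identical mechanism. Only a stronger α-synuclein response could support her claim. Meanwhile, the draft should acknowledge that any abundant membrane-targeted protein might act this way.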